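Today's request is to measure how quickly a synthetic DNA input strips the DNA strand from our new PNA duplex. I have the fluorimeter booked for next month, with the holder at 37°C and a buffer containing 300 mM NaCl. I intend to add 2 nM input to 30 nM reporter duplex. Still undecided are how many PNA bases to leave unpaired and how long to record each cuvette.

It is tempting to assume that PNA, binding so tightly, matches DNA's million per molar per second with six toehold bases. In fact I should expect a tenth of that or less, even with ten. Bases seven through ten still add speed here, so I am keeping them.

Using t90 ≈ 2.3/(kR) with R = 30 nM, I get 13 minutes for an optimistic 10⁵ M⁻¹s⁻¹ and 43 minutes for 3 × 10⁴. I will allow ninety minutes per cuvette, then fit an exponential and divide k_obs by R, since my sequence may differ.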